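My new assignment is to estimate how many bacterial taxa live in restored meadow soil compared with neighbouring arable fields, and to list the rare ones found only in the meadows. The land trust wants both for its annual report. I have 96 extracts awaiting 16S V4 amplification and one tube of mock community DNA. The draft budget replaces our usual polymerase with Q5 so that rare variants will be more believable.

Both deliverables depend on rare sequences being real, and undetected chimeras would look like rare taxa. Q5's fidelity doesn't protect me there. It reduces base errors that denoising would mostly remove anyway, while chimeras could rise severalfold and partly escape the caller.

Before amplifying the soils, I'll sequence the mock with both enzymes at our intended cycle number. After listing every two-parent hybrid of its references, I'll score the percentage of reads fitting a hybrid at least three bases better than any reference. That figure, alongside denoised errors and yield, decides the purchase.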